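A marker is known to be specific only among the alternatives someone has tried. Take it elsewhere, and it may pick out strangers.

Neuroscientists, for instance, collect the brain's astrocytes using magnetic beads coated with an antibody. In juvenile mouse forebrain, plenty of cells from the myelin-making lineage arrive too, probably because some display the same surface molecule. Their activity can then be attributed to astrocytes.

In the young chick embryo, a traditional stain for the neurons that connect eye to brain also lights up precursors of other retinal neurons. Checking position offers false reassurance, because some of those precursors travel to the same surface.

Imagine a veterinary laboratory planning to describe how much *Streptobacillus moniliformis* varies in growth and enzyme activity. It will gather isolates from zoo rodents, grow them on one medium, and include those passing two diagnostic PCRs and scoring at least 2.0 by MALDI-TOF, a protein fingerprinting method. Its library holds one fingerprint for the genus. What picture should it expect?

Like the beads, the fingerprint may gather neighbours along with its target. Like position in the retina, the PCRs may agree because those neighbours share that trait as well. Any peculiarities of a sister species would then make *S. moniliformis* look more variable than it is.

Distant relatives can fail convincingly while one with just 89% or so genome identity passes the score and both PCRs. Those tests therefore establish only the genus. Not every laboratory finds this, so it calls for a local check. Before pooling measurements, compare three genes, *groEL*, *recA* and *gyrB*, with those of type strains. Include only isolates within the species' own cluster, and judge borderline ones against the genome identity boundary of 95–96%.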